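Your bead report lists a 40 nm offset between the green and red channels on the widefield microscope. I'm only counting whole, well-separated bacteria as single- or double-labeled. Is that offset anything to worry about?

No. A 40 nm offset is well below widefield resolution of roughly 250 nm and tiny beside a bacterium about 1 µm wide, so it won't change your calls on well-separated cells. You can count without correcting it.

Use one outline per cell, expanded by a pixel or two, and measure both channels within it. Set your positive thresholds with single-labeled controls so that bleed-through isn't scored as double labeling.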